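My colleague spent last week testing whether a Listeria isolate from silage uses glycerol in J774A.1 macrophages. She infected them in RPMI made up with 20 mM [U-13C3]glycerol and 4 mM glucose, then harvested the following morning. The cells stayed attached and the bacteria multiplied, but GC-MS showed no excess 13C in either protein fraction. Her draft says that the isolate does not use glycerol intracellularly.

The draft should call this run uninformative. With the host also unlabelled, nothing shows that the tracer reached the bacteria. In these macrophages, glucose at only 2.5 mM can erase labelling in both fractions without any sign of poor health. Inhibited uptake is a possible explanation, although the evidence is slim and the threshold unknown.

She should expand the cells with glucose, wash them at infection, and use glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine from then on. Harvesting at about six hours will limit the harm from withdrawal. A wild-type reference should run alongside, as should a glucose-fed infection with tracer, which checks the suppression and provides a baseline for viability and bacterial counts.

If the host and reference then label while her isolate does not, a strain difference becomes plausible. If her isolate labels well above the host, especially in aspartate, it probably uses glycerol directly. That would still not establish how much it uses when glucose is available.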